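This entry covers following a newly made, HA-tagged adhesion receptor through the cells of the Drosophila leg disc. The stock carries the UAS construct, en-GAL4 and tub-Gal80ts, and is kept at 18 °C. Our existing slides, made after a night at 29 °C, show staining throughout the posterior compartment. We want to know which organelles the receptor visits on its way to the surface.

1. Induce for just two hours at 29 °C. This can already label single, well-separated cells, whereas overnight induction mixes old and new protein.
2. Fix some larvae immediately and return the rest to 18 °C, so that later samples show where the protein goes.
3. Take full-height stacks at high magnification with Calnexin staining. Expect perinuclear endoplasmic reticulum puncta, which apical images can miss.
4. Shorten induction if labelled cells merge, and lengthen it if none appear. The timing comes from Notch in wing discs and needs checking here.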